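A processing step can select part of a sample while appearing merely to collect or tidy it. I have just read about two examples.

Toxicologists rank fibres by the immune cells they can flush from mouse lungs. Long mineral fibres can look mild despite severe damage, possibly because cells stay trapped in congested tissue. Sections of unwashed lungs are needed alongside the counts.

Software that separates a genome's parental copies can keep only the stretches that align, silently dropping the ends, probably where the copies differ structurally. The copies then seem too similar. Both methods report only what passes their own filter.

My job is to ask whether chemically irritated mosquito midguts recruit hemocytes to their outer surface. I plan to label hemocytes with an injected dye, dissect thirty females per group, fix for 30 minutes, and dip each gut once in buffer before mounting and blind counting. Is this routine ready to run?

The dip is my filter, and attachment decides what passes, as trapping or alignment does above. Those cases lose too much, but I suspect I would remove too little. Casual passengers could swell the controls and conceal a response, so retaining everything is the wrong cure here.

Fly imaginal discs can behave this way. Unwashed counts scatter widely, three or four gentle ten-minute washes can uncover recruitment, and harsh washing can abolish it. Recruited cells probably hold tighter, making unequal retention the readout itself.

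That experience varies between labs and may not extend to mosquitoes, so I need a pilot. I will count after zero to five gently rotated washes, seeking consistently low controls while a known recruiting treatment keeps cells. If that window exists, I will use it unchanged on new guts.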